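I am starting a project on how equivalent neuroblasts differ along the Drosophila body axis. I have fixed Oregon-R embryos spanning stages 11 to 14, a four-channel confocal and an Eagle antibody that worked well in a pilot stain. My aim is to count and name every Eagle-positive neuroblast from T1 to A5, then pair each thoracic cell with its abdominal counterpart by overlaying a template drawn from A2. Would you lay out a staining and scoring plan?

Eagle patterns arise as neuroblasts delaminate into a roughly repeating grid, with a few cells and their progeny expressing the protein. The grid differs between regions. Abdominal hemisegments have four Eagle-positive precursors, but thoracic ones have five. The additional cell, provisionally NB3-4, takes row three, column three, with NB3-3 one place further out. An A2 template would therefore miss a fifth of the thoracic cells and pair abdominal NB3-3 with the wrong partner. Match cells by their markers as follows.

1. Select stage 12 embryos with delamination complete. Younger arrays may be unfinished, and thoracic NB6-4 and NB7-3 die around stages 13 to 15.
2. Stain for Eagle, Msh (Drop), Engrailed and Deadpan, which separates neuroblasts from progeny. If you lose a channel, retain Msh, because Eagle, Engrailed and Runt cannot resolve the two row three neighbours.
3. Record the posterior Engrailed-positive cells as NB6-4 and NB7-3. State whether your totals include abdominal NB6-4, a glioblast.
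4. Locate the remaining Eagle-positive neuroblasts, expecting three per thoracic hemisegment and two per abdominal one.
5. Call the Msh-negative cell NB3-3 in both regions, and pair these in your comparison. Ems staining in a second batch can confirm the assignment.
6. Call the Msh-positive cell directly medial to thoracic NB3-3 NB3-4. It also expresses Eyeless, which NB3-3 lacks, and it has no abdominal partner.
7. Call the Msh-positive cell anterolateral to NB3-3 NB2-4.
8. Check for thirty cells across both sides of T1 to T3. Revisit any hemisegment with four for an overlooked or merged nucleus.
9. Inspect each embryo's abdomen, where no neuroblast medial to NB3-3 should carry both Eagle and Msh.

Only one study underlies the fifth cell, so work out from your own manual scoring how often all five can be seen. List markers beside every name, since other maps use NB3-4 differently. Do not extend these expectations to gnathal segments, terminal segments or Hox mutants.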